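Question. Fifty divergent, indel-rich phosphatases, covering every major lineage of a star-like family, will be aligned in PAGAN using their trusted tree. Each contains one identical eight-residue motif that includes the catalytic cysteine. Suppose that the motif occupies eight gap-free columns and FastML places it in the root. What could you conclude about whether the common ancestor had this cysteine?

Model answer. Narrow sampling can make a recent feature look ancient, but every major lineage is represented.

The design does rely on a broadly useful setting to serve one particular node, which is not assured. In simulations of such families, the correct guide tree worsens PAGAN's deepest ancestors despite improving others, for reasons unknown. This root may well contain extra errors.

To change our answer, though, those errors would have to disturb the cysteine's column. Every sequence has the same motif in register, so there is no competing residue or gap to infer. Rearranging the variable regions would leave that evidence intact.

Accept the ordinary reading, without realigning: the common ancestor very probably had the cysteine, and its descendants retained it.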